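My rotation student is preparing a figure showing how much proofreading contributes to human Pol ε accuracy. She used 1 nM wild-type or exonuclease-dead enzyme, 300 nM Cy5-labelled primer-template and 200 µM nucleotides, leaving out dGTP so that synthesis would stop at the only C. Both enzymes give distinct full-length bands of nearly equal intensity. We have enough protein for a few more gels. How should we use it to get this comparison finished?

Most people would replace the nucleotides or repurify the wild type, but clean reagents may well give the same gel. Intact Pol ε tends to insert A opposite C and carry on, making about as much full-length DNA as the exonuclease-dead protein.

Spend the next gel on templates with just one A, G or T, withholding dTTP, dCTP or dATP in turn. Run C alongside, because labs disagree and you should verify the pattern on your own sequences. Retain the 300-fold DNA excess and the 200 µM nucleotides, since low dNTPs can abolish the contrast.

Have her match polymerase activities using all four dNTPs, then collect four samples a minute apart at 37 °C. She should score full-length product as a percentage of full-length plus stalled product. If that stays level as products build up and primer remains plentiful, she can average it. If it rises, she should use less enzyme.

Expect wild type to fall below the mutant on the new templates. If it does not, check mismatch excision without dNTPs and try independent reagent batches.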